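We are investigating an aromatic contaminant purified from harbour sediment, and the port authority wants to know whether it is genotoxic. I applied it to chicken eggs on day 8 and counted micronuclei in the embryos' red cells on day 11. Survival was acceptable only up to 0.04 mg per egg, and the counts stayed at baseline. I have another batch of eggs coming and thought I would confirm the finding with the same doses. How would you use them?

Use them to find a new top dose given once on day 9, and then repeat the assay at that level. Include amounts above 0.4 mg per egg if they dissolve, so that you cover more than ten times your present limit.

An identical repeat could simply reproduce a false negative. With severe toxicity under 1 mg per egg, the younger embryos may never survive enough contaminant to show chromosome damage. Benzo[a]pyrene, another sediment pollutant, looks inactive after day-8 treatment, yet is clearly positive at the roughly tenfold higher doses possible a day later. Splitting the material across days 8, 9 and 10 is not known to detect more.

For the main run, take the highest dose giving at least 40% survival, two or more lower doses, and vehicle and positive controls. Allow up to 18 eggs wherever you expect deaths. Leave blood collection on day 11, and count 1,000 red cells from each of six living embryos per group.

Few substances have been examined this way, so consider including benzo[a]pyrene to verify the schedule in your hands.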